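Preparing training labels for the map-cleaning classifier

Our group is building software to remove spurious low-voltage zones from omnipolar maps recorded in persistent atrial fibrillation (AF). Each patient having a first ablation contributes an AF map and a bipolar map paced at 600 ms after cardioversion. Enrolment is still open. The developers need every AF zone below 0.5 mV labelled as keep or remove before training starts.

The only reference here is slow, so these labels would teach the software to erase rate-dependent tissue.

1. Add a 250 ms map before ablation, with 1:1 capture and pressure monitoring, because most zones missing at 600 ms should return.
2. Leave pacing site, catheter and settings unchanged to isolate rate.
3. Keep fixed zones (low at 600 ms) and functional zones (low only on faster pacing), since both are reproducible.
4. Consider removing only unconfirmed zones, which neither rate reproduces.
5. Withhold vanished zones lacking fast maps, because their labels are unknown.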